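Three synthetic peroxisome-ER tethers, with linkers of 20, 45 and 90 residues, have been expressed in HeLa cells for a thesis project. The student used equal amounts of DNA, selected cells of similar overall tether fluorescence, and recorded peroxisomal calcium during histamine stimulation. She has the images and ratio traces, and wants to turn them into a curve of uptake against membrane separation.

A curve drawn now would credit separation with everything else that the linker changes. Consider how each response arises.

A cell makes an amount E of tether, and a fraction f reaches peroxisomes. The working dose is therefore T = fE. Because f can depend on the linker, matching E leaves T uncontrolled. Linkers can also shift peroxisomes toward the nucleus, where the ER may behave differently. It follows that cells must be compared at overlapping peroxisomal tether signal and nuclear distance.

Next, each tether acts alongside native ACBD5. Enhancing an existing contact and replacing a lost one are different tasks, so similar gains in normal cells need not predict similar rescue. Run every tether and a non-bridging control with both control and ACBD5 siRNA, verifying depletion.

For each background, calculate gain = rise with tether − rise with non-bridging control. Then test whether gain(depleted) − gain(intact) differs among tethers, using transfections as replicates. Since rise = peak − baseline, report both terms too.

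The matching is an untested precaution, so show matched and unmatched results. Label the axis by construct unless electron microscopy establishes different gaps, with similar targeting, position, contact extent and cytosolic responses.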